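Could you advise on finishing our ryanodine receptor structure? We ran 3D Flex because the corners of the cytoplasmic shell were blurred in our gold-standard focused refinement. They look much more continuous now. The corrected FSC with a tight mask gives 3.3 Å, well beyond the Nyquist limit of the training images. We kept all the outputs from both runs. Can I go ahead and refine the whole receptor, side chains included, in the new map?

The only curve you quote is tightly masked, and your two half-maps share a deformation model. That model can introduce correlated background noise, which the mask cuts away. Neither mask correction nor passing the training Nyquist limit rules this out.

Recalculate the FSC from unfiltered half-maps for both runs, without a mask and with an identical tight one. Inspect them out to the full Nyquist limit. A high-frequency shelf or upturn unique to the unmasked 3D Flex curve points to overfitting. If the focused run has it too, check for duplicated particles.

Should that unique feature appear, trust nothing from its onset onward. Compare local resolutions, and use the new map only for corners resolved well short of that onset. Filter it to their local resolution, dock known domains with distance restraints, and skip side chains. Refine the whole receptor against the focused map with reference restraints, then check helix fit and model-map FSC.

Otherwise, improved density justifies using the new map to its local resolution, although bias remains possible. Either way, publish both curves and say which map supported what.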